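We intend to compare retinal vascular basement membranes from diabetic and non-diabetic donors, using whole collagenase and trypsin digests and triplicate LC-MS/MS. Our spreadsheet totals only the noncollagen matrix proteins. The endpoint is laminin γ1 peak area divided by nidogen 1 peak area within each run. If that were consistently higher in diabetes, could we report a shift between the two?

Leaving out a protein because it has been digested makes me pause, since remnants can give substantial signals. Insect brain sections, for instance, can be usefully restained after protease treatment, possibly through surviving antibody targets. Your collagen IV will indeed persist, probably through its resistant NC1 domains, at roughly 13–21% of matrix peak area. Omitting it would inflate every other protein's share of the total.

For that to mislead you, though, the total must enter your answer. You divide one protein's area by another's, so any common denominator cancels. However prominent collagen IV is, including it would give exactly the same number. Keep your spreadsheet, test the ratios across donors, and report a shift in laminin γ1 signal relative to nidogen 1.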